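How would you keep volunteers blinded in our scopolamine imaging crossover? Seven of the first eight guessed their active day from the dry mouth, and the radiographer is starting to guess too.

I'd use glycopyrrolate as an active placebo. It dries the mouth through the same muscarinic action but barely enters the brain, so you keep the central comparison. Around 0.2 mg intravenously is a reasonable starting point against 0.4 mg of intravenous scopolamine. Have your study doctor and pharmacist match it to your dose and route, then pilot it in a few people with dryness ratings every 15 minutes. It needs the same anticholinergic screening and can affect heart rate differently, so record pulse and breathing during scans.

Drowsiness and blurred vision may still give scopolamine away, so tighten the procedure as well:

- Have pharmacy prepare identical coded doses, and tell volunteers truthfully that either visit may cause dryness.
- Let a separate clinician handle dosing and side effects, with the radiographer following a script and staying out of symptom conversations. Keep emergency unblinding available.
- Give everyone the same mouth gel before scanning, which reduces telltale requests for water.
- Collect guesses, confidence and reasons privately from volunteers and the radiographer after each visit, without confirming the answers.
- Keep the analyst blind until exclusions and preprocessing are fixed.

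If the dryness still differs, giving glycopyrrolate on both days can narrow the gap, though it adds anticholinergic burden on the active day. If comparing visits is what gives it away, parallel groups help, but need many more people. I'd avoid a sedative placebo unless you specifically want to control for sedation, because it will change the imaging itself. Where another drug isn't feasible, use the procedural changes and report how well the blind held.

Changing the comparator needs an ethics amendment and possibly a regulatory one, so start that now. Keep the first eight as a separately identified cohort, and decide before looking at their imaging whether they count as a pilot or enter the main analysis with a sensitivity check.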